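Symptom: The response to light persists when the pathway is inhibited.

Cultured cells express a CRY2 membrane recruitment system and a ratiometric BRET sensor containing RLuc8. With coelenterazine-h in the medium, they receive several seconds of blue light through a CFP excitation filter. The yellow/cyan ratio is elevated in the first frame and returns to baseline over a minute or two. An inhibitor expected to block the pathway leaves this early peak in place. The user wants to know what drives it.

Likely cause: The stimulus is acting on the reporter. CFP excitation filters pass light near 440 nm, which can reversibly reduce RLuc8/coelenterazine-h luminescence for up to about two minutes. The substrate absorbs in this region, although the mechanism has not been established. Fractional losses of c in cyan and y in yellow scale the ratio by (1 − y)/(1 − c), so a larger cyan loss reads as activation.

Main fix: Move away from CRY2's absorption maximum. Replace the long blue exposure with one 100 ms pulse at 490 nm, initially about 55 µW/cm². Check that the filter's passband excludes the region around 440 nm. This stimulus can activate CRY2 and downstream signaling without producing the false peak.

Verify the fix as follows.

1. Locate and focus cells through a red tag, such as mCherry, on the CRY2 fusion. Searching with blue light activates CRY2 prematurely.
2. Adjust the dose (irradiance × duration) to the minimum that reliably relocates the tag from cytoplasm to membrane. This verifies the actuator separately from the sensor.
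3. Apply the final pulse to cells that have the sensor and substrate but lack CRY2. Expect a flat ratio. If it jumps, recheck the filter and dose. Dark controls cannot expose a fault caused by illumination.
4. Review each emission channel. An immediate cyan decrease that resolves within two minutes suggests suppression. Increased energy transfer also takes light from cyan, however, so base the diagnosis on the cells lacking CRY2.

If the wavelength cannot be changed: Reduce the exposure as far as activation allows, measure how long the control takes to recover, and exclude that interval.

Limits: The supporting evidence is narrow and comes from HeLa cells. Other wavelengths may work as well as 490 nm, and weak, brief 440 nm flashes may cause no trouble. Measure the effect locally, and recheck it with other luciferases, substrates, or photoreceptors.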